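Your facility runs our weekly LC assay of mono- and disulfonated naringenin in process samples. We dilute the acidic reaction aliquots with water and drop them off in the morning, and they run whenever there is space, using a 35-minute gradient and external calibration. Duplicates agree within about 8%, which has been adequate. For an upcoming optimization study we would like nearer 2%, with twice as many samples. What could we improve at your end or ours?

I'd start with the quench and the variable wait before injection. Water dilution leaves your samples acidic, and sulfonation on naringenin's electron-rich ring is reversible, so the di/mono ratio could drift in the queue. In an acidic crude, a hydroxyl-rich arene can lose its extra sulfonic acid groups within hours at room temperature, though naringenin diluted in water may be much more stable. To test this, split one aliquot between your usual diluent and cold buffer, and we can inject both immediately and after about 1.5, 3, 8 and 24 hours, watching for di falling as mono rises.

For the buffered version, try ammonium acetate at a final pH of 4 to 5, with enough to consume all the acid (allow three to four moles per mole of sulfuric acid). Check the pH, and avoid going alkaline, which opens flavanones to chalcones. At our end, a booked slot and an autosampler at about 5 °C would keep sample histories consistent, provided nothing precipitates on cooling.

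Sampling is the other likely contributor, since viscous acid mixtures pipette poorly. Take aliquots while stirring well, weigh them (50 to 100 mg if you can spare it), and dilute by weight. A stable, resolved internal standard in the quench buffer will correct for later volume and injection errors. Sodium 2-naphthalenesulfonate is worth trying.

Before the study, let's compare six injections of one stable solution with six independent preparations. Repeat injections should give below 1% RSD. If they don't, we need to examine our injector and integration, whereas scatter only between preparations points to sampling. We should also match standards to your diluent and run a check standard every ten injections.

For throughput, we could probably shorten the method to 12 to 15 minutes on a short core-shell column, fitting twice the samples into the same instrument time. We would need to confirm that the disulfonate stays clear of the solvent front and that any isomers remain resolved. Otherwise, the existing gradient could run overnight once stability is established.

Please send an early and a late reaction sample for these trials, with quench times on the labels.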